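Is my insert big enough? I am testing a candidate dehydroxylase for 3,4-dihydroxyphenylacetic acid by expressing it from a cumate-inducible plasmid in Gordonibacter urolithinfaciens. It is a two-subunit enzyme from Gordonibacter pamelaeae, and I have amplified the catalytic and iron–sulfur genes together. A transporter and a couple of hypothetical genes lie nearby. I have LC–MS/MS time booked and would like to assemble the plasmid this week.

Cloning just the structural genes is the usual approach, and its weakness is that it can leave essential partners behind. That happens when Eggerthella-type dehydroxylases are moved into Gordonibacter. They can depend on their own cluster's accessory genes, some with unpromising annotations, so you would transfer the entire co-induced region.

Your enzyme, however, is the two-subunit Gordonibacter type. Enzymes of that kind can be expressed in this host without bringing those accessory sets, and nearby hypothetical genes are not in themselves a reason to enlarge the insert. Go ahead with the fragment you have.

Place both genes behind the cumate promoter, keep a ribosome-binding site for each, and verify the plasmid by sequencing. Induce anaerobic cultures, add substrate, and look for 3-hydroxyphenylacetic acid against an authentic standard. Run an empty-vector strain alongside, since the host makes dehydroxylases too, and include a cell-free medium control. Product above those backgrounds is your evidence of activity, which a protein band alone would not provide.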